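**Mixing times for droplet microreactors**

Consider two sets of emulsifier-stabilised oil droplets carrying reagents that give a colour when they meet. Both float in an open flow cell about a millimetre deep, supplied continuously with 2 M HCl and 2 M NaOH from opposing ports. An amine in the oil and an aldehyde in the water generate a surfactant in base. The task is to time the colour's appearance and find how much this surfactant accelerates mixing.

Circulation and clustering can both bring droplets together, and they can have different causes. Opposed feeds stir at least one amine and aldehyde emulsion into vortices without its surfactant product, whereas its clustering depends on that product. Comparing against a cell with the pumps off would confuse the two. Instead, keep the pumps and depth constant and time the colour with everything present, without amine, and without aldehyde. Log flow pattern and speed apart from clustering. Claim faster mixing from the surfactant only if both omissions clearly delay the colour.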